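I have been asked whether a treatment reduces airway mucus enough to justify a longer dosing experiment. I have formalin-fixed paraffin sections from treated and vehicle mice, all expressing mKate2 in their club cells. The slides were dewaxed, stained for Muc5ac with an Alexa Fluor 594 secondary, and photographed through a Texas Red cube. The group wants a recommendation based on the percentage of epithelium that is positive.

Before comparing groups, I need to know what is red. mKate2 can stay fluorescent through formalin, wax and dewaxing, with no antibody or retrieval, and this cube collects it. My threshold would count mucin plus bright reporter, minus their overlap. With club cells so abundant, that could be several times the true area, and a change in club cells could pass for a drug effect.

I will first dewax and rehydrate spare sections, mount them with DAPI alone, and image every planned channel. I need identically processed reporter-negative lungs from both treatments at the same exposure and display settings. Extra signal filling club cell bodies would indicate surviving mKate2. The evidence for survival is qualitative, so I cannot guess its brightness here.

If it shows, I will stain fresh sections using Alexa Fluor 647, confirm that reporter-only tissue gives almost no area at my threshold, and check stain specificity on reporter-negative lung. Masking club cells in the existing pictures could erase neighboring mucin. My dosing recommendation will wait for these checks.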